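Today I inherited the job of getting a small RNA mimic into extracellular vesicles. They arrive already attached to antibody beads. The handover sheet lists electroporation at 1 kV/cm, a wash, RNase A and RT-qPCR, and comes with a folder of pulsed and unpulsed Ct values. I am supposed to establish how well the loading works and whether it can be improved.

Where else could my mimic end up? The beads will bind it, and I cannot count on washing or RNase to clear it. That shared background could bury any effect of pulsing. I will therefore occupy the surface first, with 5 minutes in 25 µg/mL poly(A) carrier RNA, and add cargo second. After that I can usefully compare 0, 1 and 3 kV/cm, expecting the most loading at 3. These settings have limited backing, so I also need unpulsed beads without carrier to show that my background really falls.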